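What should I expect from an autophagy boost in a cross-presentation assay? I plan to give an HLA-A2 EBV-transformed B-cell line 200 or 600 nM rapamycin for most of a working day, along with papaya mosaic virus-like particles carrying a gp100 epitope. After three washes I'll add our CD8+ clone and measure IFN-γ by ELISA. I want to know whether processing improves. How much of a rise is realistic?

Plan for a decrease, and run minimal peptide beside the particles at every dose, titrated to similar, subsaturating responses. Rapamycin-treated EBV-transformed B cells elicit less IFN-γ despite extensive washing, even with peptide that needs no processing. Early viability, uptake and surface MHC-I look normal, so they won't warn you. The fall probably reflects general suppression of the readout. Divide each antigen's response by its own vehicle control and compare the two ratios. Count only a difference between them that uptake cannot explain as a possible processing effect.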